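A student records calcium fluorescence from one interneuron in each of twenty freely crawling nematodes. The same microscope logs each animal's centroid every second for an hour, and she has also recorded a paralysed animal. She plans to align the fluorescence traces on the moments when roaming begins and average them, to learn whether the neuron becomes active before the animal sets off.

**1. Why should she avoid taking onsets from a Gaussian hidden Markov model?**

Even log-transformed movement contains outliers. Gaussian tails fall so steeply that one jerk can outweigh the cost of switching. Her average would then mix real departures with twitches, diluting or mimicking a neural signal.

**2. What should she fit instead?**

She should use Student's t emissions, proportional to |S|^(−1/2)(1+q/5)^(−3.5), with q = (x−μ)ᵀS⁻¹(x−μ), state mean μ, and S equal to 0.6 times a covariance shared between states. She fixes switching at Δt/τ, trying τ = 86,400 s, and alternates forward-backward with posterior-weighted moments until convergence. One unconstrained pass follows. Onsets now require sustained evidence.

**3. Which inputs and checks does she need?**

The vector x holds speed and acceleration, whose correlation marks dwelling, each transformed as asinh(value/noise) using the paralysed animal's noise. Turning angle is noisy at low speed, so she instead multiplies the emission by a state's reversal probability p when v₁·v₂ < 0, and by 1−p otherwise. Acceleration is |v₂+v₁|/Δt at reversals and |v₂−v₁|/Δt elsewhere. Shuffling frames and refitting should largely remove switching, and her conclusion should survive changing τ.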